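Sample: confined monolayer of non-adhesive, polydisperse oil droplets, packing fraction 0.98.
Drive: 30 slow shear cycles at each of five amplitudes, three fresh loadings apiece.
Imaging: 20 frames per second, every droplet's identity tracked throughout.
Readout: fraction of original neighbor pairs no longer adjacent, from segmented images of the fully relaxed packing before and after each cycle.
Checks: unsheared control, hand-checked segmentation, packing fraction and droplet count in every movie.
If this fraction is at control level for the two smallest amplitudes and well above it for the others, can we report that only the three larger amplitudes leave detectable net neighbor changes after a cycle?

At a packing fraction of 0.98, a droplet starts the cycle pressed against its neighbors on every side. As shear builds, one shared edge may shrink to nothing and a new neighbor move in. On the return stroke, the droplet either regains its old partner or keeps the new one. Your before-and-after comparison counts only the second outcome, so the two smallest amplitudes could be producing plenty of swaps that undo themselves. That would undermine a claim that no rearrangements occur, but you say net changes after a cycle, which is just what you measure.

Then the drive stops and the droplet settles. An image taken too soon could catch a swap that was about to reverse, but you use fully relaxed packings. The droplets are non-adhesive, so sticking will not hold an old pair together. Could one be mistaken for another along the way? Slow shear and continuous tracking at 20 frames per second leave little room for that. Coalescence, escape from the field or a change in compression could also alter the neighbor list, and your droplet counts and packing fractions cover those in every movie.

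Once the droplet becomes an outline in an image, a very short edge might be scored as a contact in one frame and missed in the next. Hand-checking addresses that, and the unsheared control supplies the floor from such flicker and from spontaneous rearrangement. Rare real changes could lie below that floor, which the word detectable allows for. Successive cycles share a history, so they are not thirty independent replicates, but you have three fresh loadings per amplitude to guard against one peculiar packing, and the separation you describe is large.

Yes, given that outcome, you can report it as worded: of the five amplitudes tested, only the three larger ones leave detectable net neighbor changes after a cycle.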